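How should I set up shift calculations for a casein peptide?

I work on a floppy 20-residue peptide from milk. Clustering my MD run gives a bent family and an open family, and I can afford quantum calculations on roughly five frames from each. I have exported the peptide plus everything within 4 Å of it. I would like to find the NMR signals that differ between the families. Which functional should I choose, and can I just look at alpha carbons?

Best answer: Your export matters far more than your functional. That 4 Å selection includes waters, caught in different positions in each frame. A real sample averages over those positions, but five frames cannot, so shifts within a family spread out, particularly for protons and side chains. You could lose most of your discrimination.

Use a continuum alone. Amide protons will come out too low, but an error common to both families drops out of their difference.

For each family, take a central frame and the four most similar ones, within about 2 Å RMSD. Freeze the first water shell, relax the peptide inside it with PM7, and then strip the water.

Before spending anything on DFT, feed those structures to SPARTA+, PPM and UCBShift-X. For the nuclei they cover, they may well separate your families better.

Next, get GIAO shieldings in COSMO with ε = 78.4. ωB97X-D3/cc-pVDZ is a sensible choice. If 20 residues is too many, build a capped fragment around each residue, including all residues within 4 Å. Your shifts are δ = σ(reference) − σ + δ(reference).

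Don't stop at alpha carbons, because atom type won't tell you which nuclei respond. For all of them, work out S = |mean_bent − mean_open| / √[(s_bent² + s_open²)/2], with s the standard deviation in each family, and keep those above 3.29. Only a minority will pass. Look at the top and bottom of the fraction to tell small differences from noisy ones.

Trust hits shared across methods most, and be wary of amides that bind water in one family and the peptide in the other. Your measured spectrum blends all conformations, so use it only to spot systematic offsets.

Not every lab finds the same thing, and a higher S needn't mean a truer answer. Run a few fragments both wet and stripped to see whether your spread really shrinks.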